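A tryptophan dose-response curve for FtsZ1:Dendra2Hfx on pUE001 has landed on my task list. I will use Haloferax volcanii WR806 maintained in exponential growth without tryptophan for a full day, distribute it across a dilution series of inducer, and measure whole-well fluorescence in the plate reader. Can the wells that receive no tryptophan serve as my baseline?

Uninduced cells do carry dim FtsZ1 spots in stationary phase, which matters when someone scores foci under a microscope. Mine will be growing exponentially, and I am measuring bulk signal. Under those conditions, uninduced pUE001 cultures fluoresce at close to the level of plasmid-free cells, so they are a fair reference with no extra preparation.

I will subtract medium blanks from both fluorescence and optical density, divide the first by the second, and plot each dose with the zero-tryptophan wells as my baseline.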